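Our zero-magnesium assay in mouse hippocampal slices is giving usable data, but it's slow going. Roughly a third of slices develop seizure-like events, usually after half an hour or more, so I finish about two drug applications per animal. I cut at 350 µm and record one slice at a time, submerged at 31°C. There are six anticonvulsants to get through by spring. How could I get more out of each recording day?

The biggest gain is to take induction off the rig. Move slices into warm, oxygenated magnesium-free ACSF at staggered intervals, about 45 to 60 minutes before recording, then give each ten minutes on the rig to show events. Keep exposure times similar, because prolonged washout can produce late recurrent discharges that resist standard anticonvulsants.

Next, raise the fraction that respond. Cut 400 µm horizontal slices with entorhinal cortex attached and record in its deep layers, since isolated hippocampus tends to give only interictal bursts. Bring potassium to 5 mM, warm to 33°C, and perfuse at 5 to 6 mL/min with the slice raised on mesh so solution flows above and below. In mice this also favours spreading depolarization, which silences the slice and can mimic a drug effect, so record DC-coupled. If it keeps interrupting, consider rat slices, which mostly give seizure-like events alone in such a chamber. If yield stays below half, add 50 to 100 µM 4-AP, but settle this before screening because it changes the pharmacology.

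If you have a second amplifier channel, put two slices in the bath so each application gives two recordings. An interface chamber holding several is better still, though drugs equilibrate more slowly.

Pilot the changes on two or three mice, then fix the protocol. Screen all six compounds at one concentration, spread across animals with time-matched vehicle controls, and save concentration-response curves for the hits.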